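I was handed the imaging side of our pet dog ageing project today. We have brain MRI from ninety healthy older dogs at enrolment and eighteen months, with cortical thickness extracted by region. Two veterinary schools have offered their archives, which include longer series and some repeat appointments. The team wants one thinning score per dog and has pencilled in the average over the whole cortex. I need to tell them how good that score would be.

My instinct says the average will be cleanest. But I need dogs to differ on it, and averaging also erases their region-specific differences in thinning. In healthy people, that loss approximately matches the noise reduction, so the mean ends up around mid-table or a bit higher. I cannot assume the same position for dogs or our software, so I need both quantities.

Our eighteen-month slopes probably contain too much noise to reveal the real spread. I will look for archived dogs with at least four scans extending beyond four years, process them longitudinally, and remove nonlinear age, sex and scanner effects. The variance of their yearly percentage slopes becomes S.

For E, I want appointments days to weeks apart, and I will halve the variance of those percentage differences.

Our scans sit 0.75 years either side of their midpoint, so the squared deviations total 1.125. Each candidate's reliability is then S/(S + E/1.125).

I will run each archive separately and distrust ranks that disagree. If everything scores badly, I will ask for a much later scan.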